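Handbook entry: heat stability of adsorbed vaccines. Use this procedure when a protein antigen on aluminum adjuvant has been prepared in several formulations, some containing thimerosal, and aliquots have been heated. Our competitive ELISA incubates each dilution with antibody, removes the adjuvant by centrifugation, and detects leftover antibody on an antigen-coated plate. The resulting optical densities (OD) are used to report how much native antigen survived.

1. Run an unheated 4 °C reference for every formulation, identical in antigen, adjuvant, buffer and preservative. Thimerosal follows the supernatant onto the plate and can lower maximum OD and change the slope, apparently by affecting coating antigen or antibody. Low OD reads as more antigen, so a preservative-free standard could hide losses.
2. Dilute references and heated samples identically, side by side, in roughly 1.5- to 2.2-fold steps covering the curve, so handling cannot explain differences.
3. Compare unconstrained reference curves first, because a common standard is justified only if they coincide.
4. Fit each reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. Fix its plateaus and slope for that formulation's samples only, since shapes can differ between formulations.
5. Report percent remaining as 100 × reference EC50/sample EC50, because loss moves the midpoint to higher concentrations.
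6. Confirm that samples fit their reference's shape, known dilutions recover at 80–120%, and relative standard deviations stay within 20%. These checks matter because the evidence covers only brief heating of a few antigens on aluminum phosphate.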